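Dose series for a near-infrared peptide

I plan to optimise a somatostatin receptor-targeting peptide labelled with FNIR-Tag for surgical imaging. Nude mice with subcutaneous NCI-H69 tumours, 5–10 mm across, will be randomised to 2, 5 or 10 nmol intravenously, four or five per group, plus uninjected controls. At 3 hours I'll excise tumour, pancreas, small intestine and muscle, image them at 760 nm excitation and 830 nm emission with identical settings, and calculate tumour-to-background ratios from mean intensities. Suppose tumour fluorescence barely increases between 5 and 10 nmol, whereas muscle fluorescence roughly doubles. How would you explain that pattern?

After injection, the peptide can bind receptors, remain in blood and interstitial fluid, or leave, mainly through the kidneys. Tumour binding sites are finite, whereas muscle has few and mostly reports unbound probe, which scales with dose.

Absorption and scattering then remove some of the emitted light. This biases comparisons between organs, but for similarly sized samples it removes about the same fraction at each dose. To create the plateau, light recovery would have to halve specifically in the 10 nmol tumours, which is unlikely after randomisation. Dye self-quenching is also unlikely to dominate at these doses with a label designed to resist aggregation. Detector clipping could flatten the brightest signal, but is readily excluded from the raw pixel values.

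The likeliest explanation is that receptor-mediated tumour uptake is approaching saturation by about 5 nmol, while nonspecific background keeps rising. The tumour-to-muscle ratio therefore roughly halves at 10 nmol. Of those two doses, 5 nmol is preferable, and 2 nmol may give better contrast still if it is bright enough. Co-injecting excess unlabelled peptide would confirm that the plateauing signal is receptor-dependent.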